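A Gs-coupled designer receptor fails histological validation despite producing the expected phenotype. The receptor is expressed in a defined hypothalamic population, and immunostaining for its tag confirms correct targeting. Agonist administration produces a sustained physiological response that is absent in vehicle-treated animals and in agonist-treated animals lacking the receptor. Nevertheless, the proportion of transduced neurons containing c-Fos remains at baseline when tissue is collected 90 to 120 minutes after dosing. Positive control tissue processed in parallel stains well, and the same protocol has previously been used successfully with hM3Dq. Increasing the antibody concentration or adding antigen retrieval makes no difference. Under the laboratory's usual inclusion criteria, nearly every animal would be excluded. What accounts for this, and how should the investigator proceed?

Most likely the receptor works and c-Fos is the wrong readout. hM3Dq drives calcium release and strong firing, which induce Fos efficiently. Gs raises cAMP and activates PKA, which in AgRP neurons can phosphorylate CREB and drive prolonged feeding without detectable Fos. Other populations may differ, so check both markers. The controls already support a receptor-dependent effect and a working stain, so these animals should not be excluded for lacking Fos.

The investigator should validate the Gs pathway directly:

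- Stain a spare series for phospho-CREB (Ser133) alongside the tag, since it can still be raised at two hours. Make the percentage of tagged cells that are positive the primary endpoint, and size further cohorts on that, since hM3Dq Fos effects are a poor guide.
- If that is inconclusive, perfuse a small cohort 15 to 30 minutes after dosing. Four or five animals per group is a reasonable start, with vehicle and receptor-negative agonist controls. For AgRP neurons, use fed mice early in the light phase, because fasting raises phospho-CREB.
- Habituate the animals to injections, fix promptly after anaesthesia, and add sodium fluoride to buffers to preserve phosphorylation. Basal phospho-CREB is substantial, so also measure nuclear intensity blind, comparing tagged cells with untagged neighbours.
- If staining remains equivocal, try a phospho-PKA substrate antibody, or image a cAMP or PKA sensor in slices with forskolin as the positive control. Slice recording can show whether excitability changes, but a working Gs receptor need not depolarize the cells.

Two less likely explanations are worth checking. Fos induction may be delayed, which an extra group collected at three to four hours would reveal. Alternatively, earlier doses may have blunted induction, so if these animals were dosed repeatedly, use drug-naive animals for any new cohort and include a 90-minute group.

Inclusion should rest on the location and extent of receptor expression, scored blind to outcome, with pathway activation demonstrated once at group level. The revised criterion should be applied to every animal and reported along with the negative Fos result. The phenotype itself should not determine inclusion, since that would make the analysis circular.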